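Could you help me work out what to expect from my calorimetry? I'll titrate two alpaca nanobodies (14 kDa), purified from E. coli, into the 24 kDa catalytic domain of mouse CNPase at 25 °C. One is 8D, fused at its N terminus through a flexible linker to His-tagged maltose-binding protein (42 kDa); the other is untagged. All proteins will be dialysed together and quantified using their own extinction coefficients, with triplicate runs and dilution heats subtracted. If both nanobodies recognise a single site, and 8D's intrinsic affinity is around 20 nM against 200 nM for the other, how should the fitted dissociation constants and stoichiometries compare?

Calorimetry measures binding heat per mole, so the fusion's extra mass is accounted for by its own extinction coefficient. Could MBP obstruct or assist binding? A nanobody's N terminus lies near its binding loops, but a flexible linker lets MBP swing clear, and it has no expected affinity for CNPase. Erasing a tenfold difference would take roughly 6 kJ/mol of interference, which is unlikely with that arrangement. With about 10 µM CNPase in the cell, the c values would be roughly 500 and 50, both fittable, although 8D's steeper transition makes its constant less precise. Expect dissociation constants near 20 nM for 8D and 200 nM for the other, with both stoichiometries close to one.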